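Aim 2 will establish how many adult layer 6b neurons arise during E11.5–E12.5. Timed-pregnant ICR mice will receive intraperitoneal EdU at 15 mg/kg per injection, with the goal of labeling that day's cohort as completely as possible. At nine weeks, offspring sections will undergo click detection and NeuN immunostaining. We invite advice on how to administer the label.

Reviewers often fear that DNA denaturation will spoil the counterstain, but click detection requires none. My concern is the pairing of exhaustive prenatal labeling with an adult endpoint. Completeness invites ever more frequent treatment of the mother, which can cost the litter that she must still bear and raise.

Here it would suggest injecting every four hours, and this aim would then have almost no animals. That regimen lets about 60% of pups mature when given at E10.5–E11.5, but at your stage nearly all are stillborn or abandoned. The reason is unknown.

Please state that the schedule is chosen for perinatal survival first. Specify four injections, six hours apart, beginning at noon on E11.5. Pups survive this, with about five times the subplate labeling of a single pulse. As the survival rate is not established, include pilot litters followed through nursing. Then report coverage as the share of NeuN-positive cells that carry EdU, without claiming saturation.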